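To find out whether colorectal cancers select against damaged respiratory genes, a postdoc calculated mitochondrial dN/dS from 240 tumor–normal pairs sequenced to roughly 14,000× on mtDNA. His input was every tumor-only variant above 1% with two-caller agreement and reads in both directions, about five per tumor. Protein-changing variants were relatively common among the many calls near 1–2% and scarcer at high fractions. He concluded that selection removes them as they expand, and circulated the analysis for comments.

The selection claim depends on those abundant low calls being mutations. Systematic sequencing errors can pass every filter he used, whatever the depth. They may be rich in T>G, and transversions alter proteins more often than transitions do. Errors concentrated at low fractions could therefore mimic purifying selection.

Before interpreting dN/dS, he needs to settle the cutoff. His benchmark should be the two-caller variants exceeding 5% in tumor, under 1% in normal and backed by at least two reads each way, omitting positions 513–525 and 3105–3109. Its strand-specific trinucleotide spectrum should be dominated by heavy-strand C>T and light-strand T>C. The control region needs its own plot because the bias flips there.

He should compare the 1–2%, 2–3% and 3–5% groups against this benchmark, watching for more T>G and less strand asymmetry. Only if every added group looks alike should he go below 5%. He can then recompute dN/dS on the retained variants.

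If the trend needs the abnormal groups, it is unresolved. Pursuing it would mean confirming some of those variants in fresh, error-corrected libraries.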